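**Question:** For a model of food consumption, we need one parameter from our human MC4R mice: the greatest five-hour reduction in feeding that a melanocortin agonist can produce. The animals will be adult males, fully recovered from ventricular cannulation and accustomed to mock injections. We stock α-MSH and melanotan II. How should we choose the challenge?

**Best answer:** Handling stress is the usual worry in feeding work, but your recovery and habituation should take care of it.

More interesting is that you would be characterizing a modified system by driving it hard. Responses level off, so very different sensitivities can yield identical readings. Indeed, human MC4R mice can miss a response to 40 pmol α-MSH that wild types show, while matching them at 200 pmol. This causes errors when someone takes the matching responses as proof of a normal receptor.

Your parameter, however, is the height of the plateau. Your mice may well need more agonist to get there, but that doesn't change what you measure once they arrive.

Use a customary strong challenge, such as 1 nmol melanotan II, against vehicle, confirming that a higher dose suppresses feeding no further. Inject two hours before darkness, normalize five-hour intake to individual baselines, and enter the reduction in your model.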